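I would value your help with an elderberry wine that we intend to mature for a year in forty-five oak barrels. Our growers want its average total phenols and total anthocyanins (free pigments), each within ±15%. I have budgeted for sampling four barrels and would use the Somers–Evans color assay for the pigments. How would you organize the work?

Keep that budget open. In low-anthocyanin Touriga Franca grape wine after a year in new French oak, Somers–Evans anthocyanins have a between-barrel CV (standard deviation/mean) of 30–50%, roughly tenfold that of total phenols. If elderberry behaves likewise, you would need dozens of barrels.

Near maturity, sample six barrels twice each. Run Somers–Evans alongside liquid chromatography, which can vary much less in other aged reds. Once paired samples agree, choose the steadier assay. Solve n = (t × CV/15)² for each measure, using percent CV and 95% Student's t at n − 1 degrees of freedom, and budget for the larger barrel count.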